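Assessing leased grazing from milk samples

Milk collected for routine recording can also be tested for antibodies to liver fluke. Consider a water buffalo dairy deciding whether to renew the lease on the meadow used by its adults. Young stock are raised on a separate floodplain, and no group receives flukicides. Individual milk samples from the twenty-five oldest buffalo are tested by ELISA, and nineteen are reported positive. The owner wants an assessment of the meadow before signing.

The usual approach is to judge land by the proportion of positive animals grazing it. This assumes that earlier infections have faded. In untreated cattle, a few surviving flukes can apparently keep many animals positive for years. The evidence is limited, and its application to buffalo needs checking, but the floodplain could explain all nineteen results.

Begin by tracing each cohort's grazing, including dry periods. Before turnout, test serum from second-season young stock, first-lactation animals and the oldest adults, using an assay suitable for buffalo. Keep milk and serum values separate. Plot S/P% (100 times the ratio of corrected sample to corrected positive control optical density) against age, and test adult faeces for coproantigen or eggs. Declining levels with scarce eggs suggest old infection. Sustained high levels with strong faecal results suggest reinfection.

Then follow seronegative animals that graze only the meadow, retesting blood at housing and faeces in winter or spring. Seroconversion implicates the meadow. Continued negative results indicate low risk for that season, although a wetter year may differ.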